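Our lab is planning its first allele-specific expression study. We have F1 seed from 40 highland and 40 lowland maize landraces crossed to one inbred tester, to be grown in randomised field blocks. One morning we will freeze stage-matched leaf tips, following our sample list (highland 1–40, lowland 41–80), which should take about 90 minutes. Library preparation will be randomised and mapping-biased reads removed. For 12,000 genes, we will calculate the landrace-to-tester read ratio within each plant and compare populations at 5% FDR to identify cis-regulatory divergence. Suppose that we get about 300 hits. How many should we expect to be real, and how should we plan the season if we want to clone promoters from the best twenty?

At 5% FDR, 300 hits would suggest about 285 real ones, provided ancestry is the only systematic difference between the groups. Field position and library preparation are randomised, and mapping bias is addressed. Harvest time remains, since the lowland plants will be frozen about 45 minutes later on average.

That looks harmless because both alleles share a nucleus, so time should cancel in their ratio. However, cancellation requires both alleles to change proportionally through the morning, which has not been measured. Suppose the tester carries a promoter variant that delays a gene's morning induction relative to nearly all landrace alleles. The landrace-to-tester ratio would start high and fall as the tester catches up. Every plant carries that tester allele, so highland and lowland groups would differ consistently even with identical landrace promoters.

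Could 45 minutes be enough? Maize leaves are known to have extensive daily expression rhythms, and light-responsive transcripts can change severalfold within an hour. Stage matching does nothing about this, and forty plants per group give good power to detect modest shifts. If only 1% of the 12,000 genes drifted detectably, they would supply 120 hits. That figure is illustrative, but such drift seems more plausible than cancellation at virtually every gene. FDR control would not help, because the ratios really would differ.

Choosing the strongest twenty offers uncertain protection, since sharply induced genes could rank near the top. Adjusting for time afterwards is also weak, because time and population would be so closely correlated that much of the power would disappear.

The number of real hits under the listed order therefore cannot be estimated from the FDR. Many could be real, but there is a substantial risk of falling well short of 285 and cloning promoters that do not differ.

The season should go ahead with a changed harvest order. Within each block, collect randomly ordered highland and lowland pairs, recording freezing times for the model. About 95% of the hits from that harvest can reasonably be expected to hold, and the twenty promoters should come from those.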